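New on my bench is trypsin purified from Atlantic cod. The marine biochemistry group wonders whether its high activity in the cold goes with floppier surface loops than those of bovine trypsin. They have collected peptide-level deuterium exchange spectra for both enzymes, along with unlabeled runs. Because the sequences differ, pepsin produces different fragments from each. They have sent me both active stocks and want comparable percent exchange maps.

Different fragments lose different amounts of label during analysis, so I need a fully exchanged mass for each. Simply soaking these enzymes in deuterated guanidine could cost me those values. While some molecules remain active, they may cleave the ones already unfolded. Peptides spanning lysine or arginine sites would vanish before pepsin ever saw them, possibly to different extents in the two species.

For each enzyme, I'll do the following.

1. I'll inhibit one portion while it is still folded, which is the essential step. With a potent active-site inhibitor, a 13-fold molar excess for 30 minutes at 25 °C is a starting guess. A slower reagent such as TLCK may need more, so an activity assay will decide.
2. I'll carry a second portion along with matching solvent. A covalent adduct can take the catalytic peptide out of my search, and this portion may preserve its unmodified form.
3. I'll hold both for roughly three hours at 25 °C in deuterated buffer with 6 M deuterated guanidine and reductant, keeping the group's deuterium fraction.
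4. I'll reproduce their quench, digestion and chromatography.
5. I'll convert each labeled centroid m into 100 × (m − m0)/(mFD − m0), with m0 from the unlabeled run. The fully exchanged centroid mFD will come from the inhibited portion wherever cleavage threatens it.

Support for this precaution is only qualitative and comes from another enzyme, so my own tubes must tell me whether it matters. Signals that fall below the unlabeled reference, contain target residues and recover with inhibitor would implicate self-digestion. If both portions lose them, I'll investigate leftover activity, aggregation or changed pepsin digestion. A mock incubation in ordinary water, searched nonspecifically, could locate the cuts. Shared peptides should agree in centroid.

I'll flag fragments without a usable maximum as uncorrected and leave them out of the cross-species percentages.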